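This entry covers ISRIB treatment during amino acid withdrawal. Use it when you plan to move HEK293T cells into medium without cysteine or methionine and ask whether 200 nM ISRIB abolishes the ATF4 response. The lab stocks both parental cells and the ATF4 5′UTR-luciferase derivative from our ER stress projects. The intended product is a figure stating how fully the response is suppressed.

The detail that matters is the missing cysteine and methionine. With this stress, ISRIB flattens the reporter's slight induction, but endogenous ATF4 falls only partway. Under ER stress both are blocked, so validation from those projects does not transfer.

1. Blot endogenous ATF4 in the cells and at the time the figure will describe. The known mismatch is between five-hour protein and seven-hour luciferase, and its cause is unresolved.
2. Include fed, starved and tunicamycin (2 µg/ml) conditions, each with and without 200 nM ISRIB. Suppression of the tunicamycin response rules out inactive drug when a starvation band persists.
3. If you want to use luciferase later, run those conditions in triplicate in reporter cells and measure both outputs together. Blots reveal the residual protein, but their superiority in matched samples is still unproven.
4. Require both tunicamycin signals to be blocked, and both starvation signals to be large enough to resolve partial inhibition. Without that, agreement says little.
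5. If those controls pass and starvation inhibition is similar, approve the reporter for that line, dose and time alone. Otherwise, continue with blots.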